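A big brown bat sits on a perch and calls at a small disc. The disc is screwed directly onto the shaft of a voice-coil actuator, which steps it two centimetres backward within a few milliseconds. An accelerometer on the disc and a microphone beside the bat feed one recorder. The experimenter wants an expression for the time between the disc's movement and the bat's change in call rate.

Echo delay is 2r/c for range r and sound speed c, so it changes only when range does. Let acceleration begin at a, range change at a + d, and the response at b. Then latency is L = (b − a) − d.

For a sphere on a slack line, tightening and rotation can make d about 100 ms, and zero should come from the echogram's range reversal. This disc is screwed to its driver and translates immediately, giving d ≈ 0. Hence L = b − a, and ordinary timing from accelerometer onset is correct.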